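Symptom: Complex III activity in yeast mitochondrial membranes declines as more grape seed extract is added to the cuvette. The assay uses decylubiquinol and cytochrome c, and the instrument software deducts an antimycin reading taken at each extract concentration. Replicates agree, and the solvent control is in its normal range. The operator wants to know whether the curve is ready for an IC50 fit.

Possible cause: Polyphenols in the extract may be raising antimycin-insensitive electron transfer. Deducting a matched reading assumes that this background is equally fast whether the enzyme is running or blocked. Competition for substrates can break that assumption and imitate inhibition.

Action: Postpone the fit and export the initial slopes without antimycin (T) and with it (B). Graph T, B and S = T − B against concentration on one absolute scale. Within each membrane batch, find the changes from solvent, then calculate confidence intervals across batches. Divide up the loss using ΔS = ΔT − ΔB.

- If T drops while B stays level, inhibition is supported.
- If B climbs while T stays level within a narrow interval, suspect interference and report that inhibition is not established.
- If T drops and B climbs, both effects may be present.

Follow-up: Whenever B climbs, omit the membranes and mix extract with cytochrome c, with quinol and with both. Negative results leave a membrane-dependent bypass possible. Check oxygen consumption before making any claim about catalysis, because side reactions can also mask true inhibition.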